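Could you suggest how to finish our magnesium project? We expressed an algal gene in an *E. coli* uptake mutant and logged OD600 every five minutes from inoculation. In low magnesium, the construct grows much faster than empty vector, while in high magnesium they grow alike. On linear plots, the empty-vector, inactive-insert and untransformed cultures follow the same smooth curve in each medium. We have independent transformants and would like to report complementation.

Go ahead with the standard comparison. Apparent rescue can mislead when the empty vector injures its host, for example by promoting prophage lysis, and inserting DNA relieves the injury. Your vector culture tracks both untransformed and inactive-insert cells from the start, so it is a sound baseline.

Estimate growth rates for each independent transformant, and report the difference between construct and empty vector, with its uncertainty, at both magnesium levels. Describe the advantage in low magnesium as complementation. If you also want to call the protein a transporter, measure magnesium uptake directly.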